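It is easy to conclude that petal cells reshaped by potassium iodide, a hydrogen peroxide scavenger, must be responding to peroxide loss. Yet repeated treatment of Arabidopsis buds also raises the superoxide signal, by an unknown mechanism, so either change could be responsible. A reagent's stated purpose does not list all its effects.

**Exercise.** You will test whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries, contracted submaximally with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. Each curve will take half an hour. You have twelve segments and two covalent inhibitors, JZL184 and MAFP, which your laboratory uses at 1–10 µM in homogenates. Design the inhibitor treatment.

**Solution.** Your conclusion will rest on a reagent having one effect, and any other effect on the same outcome will be misassigned. The inhibitors correspond to iodide, and tension to cell shape. Their additional effect is relaxation, reported above 300 nM JZL184 or 30 nM MAFP, with its cause and size unknown. Homogenate doses could therefore make the lipase seem more important than it is.

The working concentration must be one that leaves the contraction intact. Choose 300 nM JZL184 or 30 nM MAFP, applied 40 minutes before 2-AG. Covalent inhibition builds over time, and these treatments suffice for potentiation. First compare each inhibitor alone with vehicle through the incubation and a further half hour, lowering the dose if tone fades. Then run 2-AG from 1 nM to 10 µM, testing each inhibitor separately.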